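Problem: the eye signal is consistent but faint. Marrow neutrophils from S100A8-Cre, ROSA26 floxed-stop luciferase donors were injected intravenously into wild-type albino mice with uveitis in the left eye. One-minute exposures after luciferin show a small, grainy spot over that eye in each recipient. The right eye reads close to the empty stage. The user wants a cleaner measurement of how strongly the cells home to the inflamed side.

Most people would first lengthen the exposure and increase pixel binning, and that is the right response here.

S100A8-Cre becomes a concern when the imaged mouse carries the driver and reporter in its own tissues. Its skin can then glow, which may explain why a neutrophil-filled eye can fail to stand out. Such experiments call for LysM-Cre and correction for the shifting background. These recipients are wild type, however, so only the transferred cells make luciferase. Keep the donor line and proceed normally.

1. Give luciferin at a fixed dose and interval before imaging, and dilate both pupils.
2. Try five-minute exposures with higher binning, adjust to the brightness, and average three or four.
3. Draw equal regions over the eyes, subtract instrument background, and compare left with right. Dividing by nearly dark fur would only add noise.
4. Compare the result with recipients whose eyes received a sham injection.

If the spot stays weak, check donor cell viability and injection success. Report relative homing, and use flow cytometry if you need cell numbers inside the eye.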